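A pharmacologist would naturally assume that loading more drug into a vaginal ring delivers more drug. With a poorly soluble compound, though, delivery levels off above a certain loading. The small amount of surrounding fluid probably saturates, so that further release must wait for drug to be cleared.

Now take a glucose electrode that oxidises sugar on nickel. Scan it repeatedly and its signal dwindles, possibly because the reaction product clings to the metal. A gentle negative voltage between scans helps. In both cases, output that hasn't left seems to limit what happens next.

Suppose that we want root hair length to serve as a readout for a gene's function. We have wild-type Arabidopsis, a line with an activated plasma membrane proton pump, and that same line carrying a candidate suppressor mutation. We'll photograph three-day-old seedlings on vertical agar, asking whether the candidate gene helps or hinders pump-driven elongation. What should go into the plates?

Our root is the ring, protons are the drug, and agar is the fluid that clears too slowly. Nothing need saturate or stick here. We simply know that acidic surroundings shorten hairs. So a mutation that weakens pumping could lengthen hairs by sparing the medium, and we'd wrongly call its gene a brake on growth.

We can't clean agar between readings, so we soak up the product. Standard MES, at 0.5 g/L, lets activated roots acidify their way to shorter hairs than wild type. At 10 mM, their hairs are the longer ones. Pour both media at pH 5.7, using 1.95 g/L anhydrous MES for the stronger. Grow all three genotypes on each, and credit the gene with a role beyond medium acidification only if its effect survives strong buffering.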